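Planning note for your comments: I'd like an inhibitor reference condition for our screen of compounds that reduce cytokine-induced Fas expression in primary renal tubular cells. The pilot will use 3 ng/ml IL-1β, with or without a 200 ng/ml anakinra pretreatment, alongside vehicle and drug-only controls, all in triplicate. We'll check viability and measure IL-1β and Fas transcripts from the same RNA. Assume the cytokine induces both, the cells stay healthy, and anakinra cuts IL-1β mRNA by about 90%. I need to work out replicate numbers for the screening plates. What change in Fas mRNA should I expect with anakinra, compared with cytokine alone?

Anakinra competes with IL-1β at IL-1R1, upstream of both transcripts, so the natural expectation is that both fall. Toxicity and effects of the drug alone are covered by your controls, and using the same RNA removes most sampling differences. The remaining question is whether a 90% fall in one transcript tells you the size of the fall in the other.

The two proteins have similar masses, so you have roughly a 65-fold molar excess of antagonist. That is substantial, but cells can respond to IL-1 with very few receptors occupied, and the remaining 10% of IL-1β mRNA may still be far above its very low baseline. Some signaling probably persists. IL-1β transcription has a wide dynamic range and can drop steeply as signaling weakens. Fas is already expressed in tubular cells and usually has a narrower range. If its induction saturates at weak stimulation, that residual signal could sustain most of it while your IL-1β readout suggests excellent blockade.

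Even with identical sensitivity, the baseline matters. If Fas were induced twofold, removing 90% of the induced portion would lower total Fas mRNA by only 45%, less than one PCR cycle. Earlier saturation would shrink that further, and halving the effect on the log scale roughly quadruples the replicates needed.

I'd therefore expect a modest decrease, well short of 90%, and possibly no detectable change in triplicate. I'm fairly confident that Fas will fall less than IL-1β, but much less sure by how much. Add an anakinra arm near 10 µg/ml to the pilot, then calculate replicates from the Fas difference and variance at whichever dose brings it close to baseline.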